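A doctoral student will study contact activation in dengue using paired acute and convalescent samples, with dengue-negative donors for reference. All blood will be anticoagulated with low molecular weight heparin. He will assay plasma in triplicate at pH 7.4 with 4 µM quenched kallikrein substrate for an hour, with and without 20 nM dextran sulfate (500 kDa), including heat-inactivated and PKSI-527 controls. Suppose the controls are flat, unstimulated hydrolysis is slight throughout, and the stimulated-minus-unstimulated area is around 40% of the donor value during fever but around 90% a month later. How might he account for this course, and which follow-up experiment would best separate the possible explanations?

Dextran sulfate provides a negatively charged surface on which factor XII and prekallikrein activate each other, assisted by high molecular weight kininogen. The stimulated-minus-unstimulated area therefore measures how much kallikrein activity the plasma can still generate. The flat controls support attributing the signal to kallikrein.

Heparin is also a polyanion and might disturb this system, but its short-chain form is a weak contact activator, every sample contains it, and unstimulated hydrolysis is slight. With donor and convalescent plasma responding well, it is an unlikely cause of a deficit confined to fever.

The course indicates a reversible loss of activatable capacity. A leading explanation is that contact activation during illness consumes the precursors, which are replenished during recovery. Low unstimulated activity is compatible with this, because C1 inhibitor rapidly captures kallikrein formed in the circulation. Alternatively, precursors could fall through reduced liver synthesis or vascular leakage, or acute plasma could contain more inhibitory activity.

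The most discriminating follow-up is quantitative immunoblotting of unstimulated paired plasma for intact and cleaved kininogen, prekallikrein, factor XII and kallikrein–C1 inhibitor complexes. Depleted precursors with increased cleavage products and complexes would support consumption. Depletion without those products would favour reduced synthesis or leakage, although rapid clearance could hide some cleavage. Normal precursor levels would point towards inhibition, which he could confirm by showing that acute plasma suppresses donor plasma when the two are mixed.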